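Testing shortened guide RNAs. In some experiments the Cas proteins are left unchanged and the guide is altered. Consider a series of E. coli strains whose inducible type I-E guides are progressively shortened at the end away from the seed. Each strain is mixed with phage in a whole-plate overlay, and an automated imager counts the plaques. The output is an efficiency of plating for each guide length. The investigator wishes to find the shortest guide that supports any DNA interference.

The usual approach takes the length at which plating efficiency reaches the unprotected level as the limit of function, but interference may persist beyond it. An imager improves counting, yet each plaque still arises from repeated infections, which are thought to mask partial defence. Strong protection by the full-length guide does not remove this problem.

Plasmid establishment, which is decided in a single cell, is the better test. Induce Cas proteins and guides before making each strain competent. Electroporate separate aliquots with about 10 ng of empty vector, a plasmid bearing the protospacer and a functional PAM, and a matched seed-mismatch escape plasmid. Include full-length and no-spacer strains, with at least three independent batches each.

Express the selected colonies per microgram, calculate log10(empty/target) within each batch, and subtract the no-spacer value. Expect about 2 for the full-length guide, and equal escape and empty efficiencies throughout. The answer is the shortest guide giving a reproducible, target-specific reduction, however small.

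The sensitivity advantage rests on limited work with a subunit deletion and suboptimal PAMs, so verify it here with a known weakened control.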